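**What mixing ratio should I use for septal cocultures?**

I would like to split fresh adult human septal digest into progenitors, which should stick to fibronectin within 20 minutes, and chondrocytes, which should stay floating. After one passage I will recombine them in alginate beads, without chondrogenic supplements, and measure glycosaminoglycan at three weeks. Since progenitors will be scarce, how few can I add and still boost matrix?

**Best answer:** Your two populations arise from a timed rinse that cuts this digest roughly in half, so the sticky cells are unlikely to be scarce. Under your conditions, neither half, separately or recombined, beats unsorted cells for glycosaminoglycan or cartilage gene expression. A ratio series alone would hide that.

Before optimizing ratios, make beads from unsorted cells, each fraction and a mixture, matching donor and total cell number. Not every lab sees the same thing, so this check is worth doing. Include collagen I and II expression, where the evidence points both ways. Count initial attachment beside BSA-coated wells, and don't rely on CD44 or CD90, which most cells display after a passage anyway.

Why would so many cells stick? Most likely, everyday chondrocytes bind fibronectin as well. Fewer than one in a hundred fresh cells stain for the supposed progenitor marker CD49e, though digestion might hide it, and some sticking may be nonspecific.

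Make unsorted beads your standard, and pursue ratios only if the mixture beats them.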